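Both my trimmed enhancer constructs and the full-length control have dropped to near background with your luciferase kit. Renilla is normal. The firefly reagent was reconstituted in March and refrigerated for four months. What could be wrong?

The firefly reagent has most likely gone off. Reconstituted luciferin reagent loses activity in the fridge, and four months is well beyond its usual life. Renilla uses a separate substrate, so its normal signal suggests that transfection, lysis and detection are fine.

1. Replace the reagent first. Read leftover lysate with old and freshly reconstituted reagent side by side, both at room temperature. Include recombinant luciferase or lysate from cells expressing a strong firefly control, if available. Recovery with fresh reagent settles it.
2. If fresh reagent fails even with that positive control, check delivery. A blocked or unprimed firefly injector can leave Renilla unaffected, so pipette the reagent by hand and read immediately, checking the firefly read settings too.
3. If the positive control works but your constructs stay dark, suspect the DNA or cells. Verify the plasmids by digest or sequencing, then repeat with a previously successful prep in low-passage cells, since enhancers can be more sensitive to cell state than the Renilla promoter.

Freeze the new reagent in single-use aliquots protected from light, ideally at minus 80 °C, and follow the storage limit in the kit manual. Don't draw conclusions about the trimmed enhancers from this run, but if you froze the lysates, you can probably reassay them without transfecting again.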